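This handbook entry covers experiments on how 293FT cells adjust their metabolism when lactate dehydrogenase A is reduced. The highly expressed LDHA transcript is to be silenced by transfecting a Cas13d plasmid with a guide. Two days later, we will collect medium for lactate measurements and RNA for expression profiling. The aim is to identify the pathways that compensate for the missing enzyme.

The profile records both the response to losing LDHA and anything the nuclease itself does. With abundant targets in these cells, DjCas13d typically moves hundreds of additional genes, which could pass for metabolic adaptation. Intact rRNA does not exclude this.

1. Begin with hfCas13d, because it disturbs far fewer genes at broadly comparable knockdown.
2. Pilot both enzymes, since laboratories report conflicting comparisons. Give each the same LDHA spacer and, separately, a non-targeting spacer, on its own direct repeat, in at least triplicate.
3. Co-express mCherry as a separate, untargeted gene, so that a fall warns of side effects.
4. At 48 hours, measure LDHA by qPCR and each enzyme's mCherry loss against its own control. Retain hfCas13d if knockdown suffices and its loss is no greater.
5. Otherwise, compare both by RNA-seq against their controls, because the reporter may miss disturbance from an endogenous target.
6. Repeat key findings with siRNA, as neither enzyme is guaranteed clean.

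Use hfCas13d for the metabolic experiment unless that sequencing favours DjCas13d.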